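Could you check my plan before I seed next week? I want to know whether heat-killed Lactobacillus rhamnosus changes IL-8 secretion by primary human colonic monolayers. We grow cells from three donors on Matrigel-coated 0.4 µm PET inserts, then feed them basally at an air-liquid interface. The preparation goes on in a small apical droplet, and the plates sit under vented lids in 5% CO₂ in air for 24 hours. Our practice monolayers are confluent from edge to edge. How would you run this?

A result obtained after hastily changing the support could mistake a raised IL-8 baseline for a response to your preparation. Your present inserts suit this experiment.

Matrigel-coated 0.4 µm PET becomes unreliable when a static, basally fed colonic monolayer has its air-exposed surface made anaerobic, especially with bacteria added. That situation calls for 8 µm PET carrying an anchored, dried collagen film. Your plates have vented lids in an air incubator, so the apical surface stays oxygenated. The composite would add fabrication work and can itself raise basal IL-8 severalfold.

Go ahead as follows.

1. Grow all three donors on your usual inserts, and confirm confluence before dosing.
2. Assign replicate inserts from each donor to vehicle, the heat-killed preparation, or a positive control such as TNF-α.
3. Keep droplet volume, basal volume, and time since feeding identical.
4. Collect basal medium at 24 hours and measure IL-8 by ELISA.
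5. Check viability and coverage at the endpoint.
6. Compare each treatment with the same donor's vehicle control, treating donors as the biological replicates.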